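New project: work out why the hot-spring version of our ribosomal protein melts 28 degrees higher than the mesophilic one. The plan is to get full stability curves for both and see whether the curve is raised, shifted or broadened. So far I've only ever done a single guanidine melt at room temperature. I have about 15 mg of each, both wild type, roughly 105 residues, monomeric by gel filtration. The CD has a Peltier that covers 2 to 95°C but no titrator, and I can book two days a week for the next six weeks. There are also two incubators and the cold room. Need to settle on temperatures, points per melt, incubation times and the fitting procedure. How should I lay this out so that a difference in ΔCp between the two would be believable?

Run seven temperatures per protein in independent duplicate, using about 10 mg each and ten instrument days.

1. First check reversibility and equilibration time at the midpoint, cold and hot. The thermophile may need days.
2. Span 4 to 50°C for the mesophile and 4 to 75°C for the thermophile, staying 10°C below Tm.
3. Prepare 24 samples per melt (300 µL, 0.1 mg/mL, phosphate), checking guanidine by refractometry. Read at 222 nm in a 1 mm cell.
4. Incubate for at least seven half-lives, typically overnight when cool and minutes in the Peltier when hot.
5. Anchor each curve with thermal scans, if reversible.
6. Fit globally to Gibbs-Helmholtz with linear denaturant dependence, bootstrapping whole melts.
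7. Refit without the coldest melts, since apparent ΔG can plateau there, mimicking a lower ΔCp. Exclude them only if they deviate systematically beyond replicate and extrapolation error, and report the cutoff.

Believe a difference whose confidence interval excludes zero after dropping any one temperature. Below roughly 0.3 kcal/mol/K, expect it to remain unresolved.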